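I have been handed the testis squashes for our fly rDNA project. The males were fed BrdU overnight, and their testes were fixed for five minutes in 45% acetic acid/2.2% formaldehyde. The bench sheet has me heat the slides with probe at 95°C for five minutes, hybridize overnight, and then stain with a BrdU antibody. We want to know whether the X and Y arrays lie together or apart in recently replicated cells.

Does that much acid matter here? It would if I needed probes to bind only where a BrdU strand had been nicked and digested away. In that assay, CO-FISH, 45% acetic acid can produce signal without BrdU and confuse the sisters. But my slides go to 95°C, which deliberately opens both strands, and I am only asking where the arrays sit. There is no strand selectivity to lose. The usual fixative suits this job, so I will keep these slides, follow the sheet, and score array positions in the BrdU-positive nuclei.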